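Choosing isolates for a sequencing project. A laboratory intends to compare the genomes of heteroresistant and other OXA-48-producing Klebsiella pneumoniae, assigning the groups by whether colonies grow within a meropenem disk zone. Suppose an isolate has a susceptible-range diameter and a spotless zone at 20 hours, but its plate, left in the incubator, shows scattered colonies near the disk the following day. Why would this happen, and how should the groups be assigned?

The usual approach is to assign groups from the overnight plate, which puts isolates like this one among the negatives. In OXA-48-like producers, in-zone colonies can be invisible at 20 hours and appear by 40, even with a susceptible-range diameter.

The growth depends on beta-lactamase activity that avibactam inhibits. What the colonies represent is unsettled. They may be a rare resistant subpopulation, or ordinary survivors that regrow after the enzyme has depleted nearby meropenem. Counting them all as heteroresistant could therefore spoil the genome comparison too.

1. Plate each isolate on Mueller–Hinton agar with a 10 µg meropenem disk and incubate at 37 °C. Include a susceptible strain. A disk with 10 µg meropenem plus 5 µg avibactam is a workable extra control.
2. Take diameters at the standard time, to which breakpoints are calibrated. Photograph at 20 hours and class clear zones as undetermined. Pure cultures with obvious in-zone colonies are already screen-positive.
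3. Reincubate the clear plates and controls to 40 hours in total. Record colonies as presumptively positive, with their time of appearance.
4. Repeat the run if the susceptible strain grows within its zone. Clear controls argue against spontaneous drug decay alone, but leave open destruction by the isolate.
5. Confirm the species of the colonies and promptly compare their minimum inhibitory concentrations with the parent's. Clearly higher values support heteroresistance. Unchanged values suggest drug depletion or unstable resistance, and justify reporting only late growth.

Describe isolates still clear at 40 hours as screen-negative. That result does not exclude heteroresistance, and whether 40 hours always suffices is unknown. Build the heteroresistant group from isolates whose colonies have clearly higher values, and leave those with unchanged values out of both groups until population analysis profiling is done.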